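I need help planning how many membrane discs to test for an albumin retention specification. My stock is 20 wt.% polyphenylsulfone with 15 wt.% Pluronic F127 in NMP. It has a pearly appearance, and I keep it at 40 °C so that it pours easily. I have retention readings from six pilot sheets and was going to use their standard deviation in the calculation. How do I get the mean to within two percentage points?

Remake the pilot sheets first, because their scatter may reflect separated stock. Your recipe is two-phase anywhere between 20 °C and roughly 200 °C, so warm storage cannot homogenize it. After all heating, chill it sealed to about −16 °C, then let it rise only to room temperature. Try overnight, checking clarity afterward, as timing is uncertain. Demixing restarts slowly, so cast the clear liquid promptly. With the new standard deviation s in percentage points, roughly (1.96s/2)² independently cast sheets, one disc each, gives 95% confidence. Use Student's t for small counts.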